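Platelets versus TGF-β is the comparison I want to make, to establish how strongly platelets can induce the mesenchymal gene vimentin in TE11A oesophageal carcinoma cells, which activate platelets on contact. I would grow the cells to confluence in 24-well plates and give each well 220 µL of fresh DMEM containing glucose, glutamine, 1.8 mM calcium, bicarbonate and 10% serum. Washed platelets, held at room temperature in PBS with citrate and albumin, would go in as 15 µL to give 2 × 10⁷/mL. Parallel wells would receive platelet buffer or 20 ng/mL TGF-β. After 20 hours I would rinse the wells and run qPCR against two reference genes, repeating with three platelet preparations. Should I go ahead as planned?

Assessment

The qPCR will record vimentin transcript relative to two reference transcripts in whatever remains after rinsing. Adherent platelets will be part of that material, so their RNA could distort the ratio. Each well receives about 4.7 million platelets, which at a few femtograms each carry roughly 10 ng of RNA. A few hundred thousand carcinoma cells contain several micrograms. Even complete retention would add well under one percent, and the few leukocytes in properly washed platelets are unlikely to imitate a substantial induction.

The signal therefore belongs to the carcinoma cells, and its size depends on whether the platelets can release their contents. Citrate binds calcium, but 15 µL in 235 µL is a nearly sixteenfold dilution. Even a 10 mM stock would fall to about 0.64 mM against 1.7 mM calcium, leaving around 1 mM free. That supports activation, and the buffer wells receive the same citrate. But calcium that supports activation on contact could also permit it earlier, while the platelets are still suspended. Does it matter where they discharge? Their contents enter the same well either way, yet release directly against a cell might be more effective.

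The design alone cannot answer this, and what follows is empirical. Platelets added straight to DMEM can induce less vimentin than they do when most of its calcium is chelated. About 2 mM EGTA enhances the response, but exceeding 3 mM all but removes it. Premature activation is a likely explanation rather than a demonstrated one, and the effect itself rests on sparse data.

The comparison should be run with EGTA added immediately before the platelets, roughly equimolar with the calcium. Fix the dose with one preliminary plate spanning 0 to 3.5 mM, closely spaced around 2 mM. Include buffer and TGF-β at each dose to confirm that their expression and cell attachment are unaffected. Without this change, there is a good chance of underestimating the platelets.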